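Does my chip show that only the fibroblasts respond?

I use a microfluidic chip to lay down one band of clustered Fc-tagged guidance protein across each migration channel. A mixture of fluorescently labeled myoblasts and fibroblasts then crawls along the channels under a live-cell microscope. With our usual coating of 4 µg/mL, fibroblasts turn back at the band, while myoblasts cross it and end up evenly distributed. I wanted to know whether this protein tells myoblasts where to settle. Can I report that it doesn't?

Not yet. You first need bands coated with about five times as much protein. The fibroblasts show that the coating is active and sufficient to repel fibroblasts. Stopping a cell can demand more, and a myoblast might register the band without receiving enough signal to halt. That holds for a single band just as it does for a striped coverslip.

First, coat some channels at 4 µg/mL and others at 20 µg/mL or above in the same run. Precluster both preparations. The antibody need not scale fivefold: an EphB1-Fc recipe, for instance, pairs 10 µg/mL with 30 µg/mL antibody, and 50 µg/mL with 80 µg/mL.

Second, give each dose its own Fc-only channel with equal molarity and antibody concentration. Keep coating time, matrix, seeding density and recording time constant.

Third, analyze the two labels separately, because departing fibroblasts could mask gathering myoblasts. Measure cells per unit area on the band and on comparable flanking regions, then calculate D_on/(D_on + D_off). Indifference gives 0.5. Look for a dose at which myoblasts exceed that value, fibroblasts fall below it, and controls remain near it.

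Fourth, if myoblasts still pass through, fix them and stain for a signal downstream of the receptor, such as Src phosphorylated at tyrosine 418 if that suits your cue. A difference on and off the band points to detection and supports another increase.

Finally, if they gather, examine your movies. Arrested cells should slow after entering, whereas cells that simply prefer the band may keep moving within it. Stronger adhesion can also retain cells, so check whether manipulating the pathway releases them.

Support for the fivefold figure is thin, and your myoblasts may truly ignore this protein. A dilution series on your own chip is the way to check. Report any negative result with the concentrations tested.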